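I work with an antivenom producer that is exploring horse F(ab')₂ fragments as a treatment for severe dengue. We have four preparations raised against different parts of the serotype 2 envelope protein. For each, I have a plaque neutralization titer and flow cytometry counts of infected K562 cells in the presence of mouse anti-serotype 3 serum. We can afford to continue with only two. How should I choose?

Bring in human serum first. Your fragments probably must compete with the enhancing antibodies, so losing against a mouse repertoire need not mean losing against a patient's.

Rerun the assay at peak enhancement with sera from several people previously infected once, with another serotype. Favor low treated-to-untreated infection ratios over plaque titers, which compare poorly across epitopes. Make the final cut from protection in mice given those same sera at piloted doses. Evidence is slight even for intact Fc-silenced antibodies, so verify that your ratios follow survival.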